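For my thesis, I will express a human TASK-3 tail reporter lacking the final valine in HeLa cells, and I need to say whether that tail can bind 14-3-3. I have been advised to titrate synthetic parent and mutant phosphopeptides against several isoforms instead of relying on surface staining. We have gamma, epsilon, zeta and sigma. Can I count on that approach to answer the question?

Yes. Synthetic phosphopeptides bypass the kinase, so they reveal binding that this mutant's poor surface expression conceals. Expect severalfold to roughly twentyfold weaker binding than the parent's, generally still low micromolar, except with sigma, where it becomes unmeasurable.

Titrate 10 nM of each labelled peptide with 1 nM to 100 µM of each isoform by fluorescence polarization, including an unphosphorylated control. The deletion also impairs phosphorylation, which these peptides cannot show, so quantify that in your HeLa lysates on a Phostag gel, with and without phosphatase. Report the affinities and the phosphorylation defect separately.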